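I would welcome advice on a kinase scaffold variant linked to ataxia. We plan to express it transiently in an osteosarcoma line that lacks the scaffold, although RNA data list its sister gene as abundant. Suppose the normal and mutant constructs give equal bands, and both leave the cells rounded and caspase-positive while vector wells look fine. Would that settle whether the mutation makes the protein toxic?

Results like these can arise when overexpressed normal protein kills through a dependence on a resident paralog, concealing the mutant's own toxicity. This happens with JIP3 and JIP4 in HeLa cells. It is only a possibility for your pair, but a lethal control cannot clear your mutation.

First, blot for the sister protein. If it is present, transfect control or paralog siRNA, followed a day later by vector, normal or mutant plasmid. Score viability and caspase-3/7 in all six groups against the corresponding siRNA's vector wells. Check depletion and equal construct expression by blot. You are looking for death that persists only with the mutant.

Knockdown might instead do nothing or rescue both, so don't count on separation, especially if your proteins do not associate. Try two lower plasmid doses too, adopting one if it separates equally expressed constructs. Whether that matches knockdown is unknown.

If rescue is selective and holds with another siRNA, keep the knockdown and report support for toxic gain of function. If the constructs remain alike or vector cells sicken, switch to inducible or endogenous expression.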